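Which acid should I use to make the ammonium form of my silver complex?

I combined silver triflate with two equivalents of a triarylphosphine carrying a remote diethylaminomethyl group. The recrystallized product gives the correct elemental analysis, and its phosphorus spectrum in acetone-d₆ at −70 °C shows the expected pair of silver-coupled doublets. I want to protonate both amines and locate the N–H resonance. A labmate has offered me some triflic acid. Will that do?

Use the triflic acid, at one equivalent per amine, and add it slowly to the cold solution.

The case in which it is a poor choice is a phosphine silver chloride complex, particularly one with a weakly basic amine. There, precipitation of AgCl pulls the metal off the ligand and the proton ends up on phosphorus. Cold HCl can prevent this, apparently by forming a soluble dichloroargentate that stays attached to the phosphine.

You made your compound from silver triflate, so it contains no halide and no AgCl can form. Triflic acid simply supplies more of the anion you already have, and your trialkylamines are far more basic than a triarylphosphine. HCl would introduce chloride and change the complex you want to study.

Measure the acid carefully to avoid an excess, keep the tube cold, and acquire at the temperature of your reference. You should see a new N–H and a downfield movement of the protons next to nitrogen. Silver splitting in the proton-decoupled ³¹P spectrum provides the routine confirmation that the phosphines are still coordinated.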